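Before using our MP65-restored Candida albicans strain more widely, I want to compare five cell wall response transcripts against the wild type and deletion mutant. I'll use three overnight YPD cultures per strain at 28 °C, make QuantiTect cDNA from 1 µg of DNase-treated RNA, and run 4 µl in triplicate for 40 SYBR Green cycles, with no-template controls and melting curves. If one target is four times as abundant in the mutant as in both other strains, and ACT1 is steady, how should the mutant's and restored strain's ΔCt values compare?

The mutant's ΔCt should be about 2 cycles lower than the restored strain's, taking ΔCt as Ct(target) minus Ct(ACT1). The restored strain should match the wild type. For example, if both of those give a ΔCt of 6, the mutant should give about 4, so ΔΔCt is −2 and relative expression is 4.

Each cycle roughly doubles the product, so four times as much template reaches threshold two cycles earlier. Because ACT1 is steady, subtracting its Ct removes differences in input and leaves that gap intact. At 90% efficiency the gap would be about 2.2 cycles, which is much the same result.

One might wonder about residual genomic DNA, since most Candida genes lack introns and neither a melting curve nor a no-template control would reveal it. It would add a similar background to each strain and shrink the difference. To reduce fourfold to even threefold, however, it would have to contribute half as many templates as the target's cDNA in the restored strain. Your RNA is DNase-treated, and the QuantiTect protocol includes its own genomic DNA removal step. The gene starts at only about two copies per cell, and two rounds of removal should leave a tiny fraction of that, far below an ordinarily expressed cell wall transcript. It should not move your two-cycle gap appreciably.

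Average the technical triplicates for each culture, then compare the ΔCt values using the three cultures as your replicates. With typical scatter of a few tenths of a cycle, the mutant should stand clearly apart, while the restored strain and wild type overlap. That pattern would show that restoring MP65 returns this transcript to its normal level.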